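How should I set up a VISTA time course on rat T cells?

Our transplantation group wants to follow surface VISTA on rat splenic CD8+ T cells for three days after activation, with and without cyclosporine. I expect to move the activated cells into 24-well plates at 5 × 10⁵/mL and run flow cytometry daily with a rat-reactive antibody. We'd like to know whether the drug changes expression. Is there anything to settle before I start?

Best answer: Test your plating conditions before you test the drug. In mice, activated CD8+ T cells diluted below about 3 × 10⁶/mL in 96-well plates lose surface VISTA by the next day, whereas dense ones keep it for at least three days. That isn't established for rats or for 24-well plates, but if it carries over, both of your groups could go blank and hide a drug effect.

1. Activate one batch and verify that it expresses VISTA, using a dead-cell stain and an isotype control, or knockout cells if available. If it is negative, examine the antibody, the stimulation and any earlier dilution. You need a positive starting population for this comparison.

2. Put part of the batch in a 96-well plate at 3 × 10⁶ live cells/mL, in the medium it was already growing in. Try 200 µL per well, though the ideal volume is an open question.

3. Put the remainder in your 24-well format at 5 × 10⁵/mL.

4. Keep an eye on survival and yellowing, and exchange just part of the medium if the dense wells need it. Used medium might be what supports expression, so stain again the day after an exchange or wash.

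5. Stain both arms at 24 and 72 hours with identical settings. For each, subtract the control's median fluorescence from the VISTA median.

6. Look at the dense reference first. If it has faded, return to the checks in step 1, because two dim samples don't validate your format. A difference between the arms shows that your conditions lose VISTA, but it cannot tell you whether density, medium or vessel is responsible.

For the drug experiment, match cell densities between groups and include vehicle wells at every time point. Use your 24-well setup if it matches a clearly positive reference. If it is clearly dimmer, run the time course in dense 96-well cultures.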